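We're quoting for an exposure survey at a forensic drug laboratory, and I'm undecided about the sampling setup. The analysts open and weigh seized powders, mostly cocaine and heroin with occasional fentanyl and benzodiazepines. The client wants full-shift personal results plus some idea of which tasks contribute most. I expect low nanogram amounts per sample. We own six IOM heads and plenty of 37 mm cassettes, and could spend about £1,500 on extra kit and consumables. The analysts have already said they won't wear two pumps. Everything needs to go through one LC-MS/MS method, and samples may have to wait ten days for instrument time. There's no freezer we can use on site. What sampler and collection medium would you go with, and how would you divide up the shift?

I'd use your IOM heads with silanized 25 mm GF/A glass fibre filters at 2 L/min, with one pump per analyst and up to three consecutive samples per shift. IOMs collect the inhalable fraction, including deposits inside the cassette. Untreated filters, even PTFE, can lose nanogram amounts of heroin and fentanyl during pumping, probably by degradation. Silanizing masks the glass's reactive sites.

1. Spend the money on spare IOM cassettes, transport clips, filters, Sigmacote and deuterated standards. Check that your pumps hold flow.
2. In a fume hood, swirl filters in Sigmacote for one minute per side, dry on foil and bake at 100 °C for 45 minutes. Leave in the hood overnight, rinse twice in ultrapure water and repeat the bake.
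3. Swap cassettes at task changes, separating opening and weighing, other bench work and desk work. Aim for two hours each, and log drugs and times.
4. Divide total mass by total air volume for the shift average. At 240 L, a 0.5 ng quantitation limit gives about 2 ng/m³. Heroin's may be ten times higher.
5. Take two field blanks and some field spikes daily. Store everything sealed and dark at room temperature for up to 14 days.
6. Shake each filter for 10 minutes in 5 mL of methanol with 0.1% formic acid, including the cassette rinse and internal standards. Refrigerate and analyse within 72 hours. Include 6-monoacetylmorphine and benzoylecgonine to reveal hydrolysis.

Before committing, test spiked filters after eight hours of pumping and ten days of storage, aiming for 90% of unpumped controls. Real powders may behave differently.

If a pilot shows that split samples fall below quantitation, use one cassette per shift (960 L at most) and rank tasks with static samplers at the benches.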